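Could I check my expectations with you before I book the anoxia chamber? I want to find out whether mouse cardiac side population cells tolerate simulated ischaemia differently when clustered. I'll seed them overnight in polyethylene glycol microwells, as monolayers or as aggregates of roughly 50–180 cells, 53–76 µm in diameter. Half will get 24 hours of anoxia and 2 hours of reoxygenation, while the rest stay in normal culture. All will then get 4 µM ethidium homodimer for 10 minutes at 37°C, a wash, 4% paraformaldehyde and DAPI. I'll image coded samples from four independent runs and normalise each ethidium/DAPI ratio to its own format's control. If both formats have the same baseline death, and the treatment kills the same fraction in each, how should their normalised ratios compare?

With the same baseline death and the same fraction killed, you'd expect the same fold increase in both formats. What could undo that is ethidium failing to reach dead cells inside the aggregates within ten minutes, which would make clustering look protective.

How much interior is there, though? Your aggregates have radii of about 26–38 µm, and the cell counts imply cells roughly 13 µm across. The centre is therefore only two or three cells deep, and roughly 70–90% of the volume lies within one cell of the surface. The dye is a small molecule, under 1 kDa. Even if it moves ten times more slowly between cells than in water, say 30 µm² per second, it covers that radius in under a minute. Binding to dead nuclei on the way will slow it, but few cells are buried, and a nucleus needn't be saturated to read as positive. Poor access would be a serious concern in compact spheroids hundreds of micrometres across, which yours are far short of.

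Also, if imaging through a cluster changes the ethidium/DAPI ratio by some steady factor, that applies to its control too and divides out when you normalise.

So the obvious reading holds, and the normalised ratios should be about equal, within run-to-run scatter. If death rises from 5% to 20%, for example, both formats should give about 4. Go ahead and book the chamber.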